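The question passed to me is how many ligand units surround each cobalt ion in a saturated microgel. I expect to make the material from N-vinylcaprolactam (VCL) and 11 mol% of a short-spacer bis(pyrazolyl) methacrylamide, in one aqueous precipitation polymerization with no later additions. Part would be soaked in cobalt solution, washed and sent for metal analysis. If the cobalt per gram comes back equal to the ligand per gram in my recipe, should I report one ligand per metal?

The customary calculation takes ligand content from the recipe, and for these particles that undercounts it. Aqueous batch polymerization with VCL enriches short-spacer pyrazole methacrylamides, reaching something like double the planned fraction and, in the worst 15 mol% cases, excluding VCL altogether. An apparent one-to-one ratio could conceal a considerable surplus of ligand over cobalt.

So I have to count ligands independently. I will reserve material before adding any cobalt, since a paramagnetic metal would disturb the NMR signals.

After dialysis and drying, I will weigh out m grams and add deuterated chloroform and an accurately known amount of benzyl benzoate. In the proton spectrum, I will see whether poly(VCL) appears at all, then choose a comonomer resonance with nothing underneath it.

Ligand moles follow from n = n_standard × (I/H)/(I_standard/H_standard), each I being a peak area and each H the number of protons behind it. Setting crosslinker aside, the rest of the mass represents v = (m − nM)/139.2 moles of VCL, for comonomer molar mass M. That makes the actual mole fraction n/(n + v).

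The number I most need is n/m. Dividing it by the moles of cobalt per gram of metal-free polymer gives ligands per cobalt. This is an overall ratio that includes unoccupied ligands, so I will describe it that way.

Should the project require particles that really contain 11 mol%, I will replace an enriched batch with one made from BPMA-L, the long-spacer methacrylate that reproduces feeds of 5–15 mol%. Holding back my present monomer until 3 minutes after initiation, or cutting its feed toward 5 mol%, would narrow the gap without closing it, and I would need another spectrum.

For the question as asked, I will keep this ligand and calculate the ratio from its measured content.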